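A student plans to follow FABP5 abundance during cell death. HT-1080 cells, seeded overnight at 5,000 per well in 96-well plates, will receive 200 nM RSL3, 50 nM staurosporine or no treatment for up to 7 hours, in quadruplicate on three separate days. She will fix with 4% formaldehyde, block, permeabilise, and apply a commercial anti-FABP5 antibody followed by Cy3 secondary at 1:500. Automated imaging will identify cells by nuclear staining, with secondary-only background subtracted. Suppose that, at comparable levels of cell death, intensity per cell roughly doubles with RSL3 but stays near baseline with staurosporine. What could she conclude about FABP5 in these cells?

RSL3 inhibits GPX4 and drives ferroptosis, while staurosporine drives apoptosis, so comparing them at similar levels of death tests whether the signal simply accompanies dying.

One concern is that the antibody recognises something besides FABP5, such as a related fatty acid-binding protein, which secondary-only subtraction would not reveal. Constant off-target binding, however, would add to every condition and make the true fold change look smaller. To create the doubling, the other target would have to rise selectively with RSL3 and contribute as much extra signal as the entire baseline. That is possible, but nothing here points to it, and it is less likely than the antibody reporting its intended target. Staining FABP5-depleted cells after RSL3 would be a direct confirmation.

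Changes in cell shape and integrity also deserve thought. Rounding can raise mean pixel intensity without adding protein, but staurosporine causes pronounced shrinkage and leaves the signal near baseline, which argues against this explanation. Integrated intensity per cell is also largely insensitive to it. Membrane rupture in ferroptosis would tend to release a small soluble protein such as FABP5, reducing the signal instead of doubling it.

She could reasonably conclude that FABP5, as measured by immunostaining, rises roughly twofold in the HT-1080 cells remaining attached during RSL3 treatment, and that this is not a general consequence of cell death. That makes it a candidate marker of ferroptosis in these cells. The result does not establish whether synthesis or turnover changed, or whether FABP5 contributes to the killing.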